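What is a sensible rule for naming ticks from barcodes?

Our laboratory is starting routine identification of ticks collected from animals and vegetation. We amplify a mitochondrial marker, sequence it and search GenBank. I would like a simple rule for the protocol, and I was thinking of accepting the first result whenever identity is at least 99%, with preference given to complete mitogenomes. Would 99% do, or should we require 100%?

Database names are supplied by submitters, so even a perfect mitogenome match can be wrong. For instance, JN248424.2 is deposited as Ixodes ricinus, although its 16S matches I. acuminatus. Neither threshold catches that.

Align your exact amplicon region from queries, top hits and several independently identified specimens per species, then build a bootstrapped maximum-likelihood tree. Use only references that cluster with their own species. Also make sure every plausible local species is represented for that marker, because missing ones cannot compete. Keep names provisional until morphology and another marker agree.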